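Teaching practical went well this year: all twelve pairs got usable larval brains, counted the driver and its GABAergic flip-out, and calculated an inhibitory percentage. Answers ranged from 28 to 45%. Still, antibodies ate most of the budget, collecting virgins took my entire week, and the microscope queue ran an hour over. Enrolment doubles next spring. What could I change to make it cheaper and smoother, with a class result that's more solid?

I'd switch to native fluorescence and get both counts from the same brain. Use a nuclear red reporter for the whole driver and a Flp-dependent green one, ideally also nuclear, for the GABAergic intersection. That removes the antibodies and stops differences in total cell number from muddying the ratio. Have students divide the cells that are both red and green by all red cells, tallying green-only cells separately. A flip-out can label cells outside the driver's counted pattern, so dividing the two totals can inflate the percentage. Fix for 20 minutes in 4% formaldehyde, wash, mount and image within a day or two. Pilot it this autumn, staining a few brains for GABA to check that green marks the right cells. If green is weak, add a directly conjugated GFP nanobody.

For virgins, put a Y chromosome carrying hs-hid into the stock that supplies your females. Heat shocking larvae at 37°C for one to two hours on two consecutive days kills the males, so you can collect in bulk. Keep an unshocked copy going. If building that stock is too much work, clear bottles each evening, hold them at 18°C and collect within 16 hours.

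To shorten the queue, give each pair a staggered ten minute slot with saved settings and one defined region, then have them count in Fiji on laptops. Keep spare stacks for failed dissections.

Your 28 to 45% spread is unsurprising for beginners comparing separate brains, though any outside cells would have pushed the whole range up. Use only wandering third instars, practise on one shared stack, and have two pairs count each brain independently. Report the class mean and confidence interval with brains as the replicates.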